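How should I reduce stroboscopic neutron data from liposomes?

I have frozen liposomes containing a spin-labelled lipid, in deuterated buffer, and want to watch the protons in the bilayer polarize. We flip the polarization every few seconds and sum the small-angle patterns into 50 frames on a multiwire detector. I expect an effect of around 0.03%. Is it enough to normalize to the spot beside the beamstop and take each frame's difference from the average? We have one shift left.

Spend that shift on buffer, keeping the flipping, trigger, frames, geometry and beamstop unchanged, and leave out the spot normalization. Aim for similar counts. Scale both runs alike, subtract each one's cycle average, then take liposomes minus buffer at every Q and frame.

Your recipe cancels only steady background. The detector may add its own repeating wobble, around twice your effect per pixel, with rows out of phase. That fakes a transmission change in the spot and bleeds along the wires to low Q. This is known from a single instrument, so let your buffer reveal whether yours does it.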